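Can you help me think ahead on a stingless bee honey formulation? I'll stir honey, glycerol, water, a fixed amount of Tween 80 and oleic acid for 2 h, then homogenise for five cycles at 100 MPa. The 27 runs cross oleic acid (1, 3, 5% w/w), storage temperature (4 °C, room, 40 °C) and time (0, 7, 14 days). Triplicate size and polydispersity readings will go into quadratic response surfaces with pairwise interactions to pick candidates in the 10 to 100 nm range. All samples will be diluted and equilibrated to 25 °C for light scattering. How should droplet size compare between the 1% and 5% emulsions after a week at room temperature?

Droplet size after homogenisation depends on how much interface the surfactant can cover before new droplets merge. Raising oleic acid from 1% to 5% with fixed Tween 80 cuts the surfactant available per unit of oil fivefold and increases collisions. Both changes favour larger droplets, and thinner coverage also favours growth during storage.

One possible complication is that oleic acid can ionise and act as a surfactant itself, so that adding more might shrink the droplets. Reversing the trend would require a substantial oleate fraction. Stingless bee honey is acidic, typically around pH 3 to 4, and no base is added, so the oleic acid should remain almost entirely protonated and behave mainly as an oil.

A quadratic fitted to three levels could also misplace an optimum, particularly if size rises sharply once surfactant becomes limiting. That matters for interpolated candidates, which should be prepared and measured. It cannot alter this comparison, because 1% and 5% at seven days and room temperature are both measured directly.

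The 5% emulsion should therefore have larger droplets than the 1% emulsion after a week, probably with a broader size distribution. The gap will be modest if Tween 80 is plentiful and greater if it is limiting. The 1% formulation is the likelier candidate for the 10 to 100 nm range, although whether it gets there depends on the actual Tween 80 concentration.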